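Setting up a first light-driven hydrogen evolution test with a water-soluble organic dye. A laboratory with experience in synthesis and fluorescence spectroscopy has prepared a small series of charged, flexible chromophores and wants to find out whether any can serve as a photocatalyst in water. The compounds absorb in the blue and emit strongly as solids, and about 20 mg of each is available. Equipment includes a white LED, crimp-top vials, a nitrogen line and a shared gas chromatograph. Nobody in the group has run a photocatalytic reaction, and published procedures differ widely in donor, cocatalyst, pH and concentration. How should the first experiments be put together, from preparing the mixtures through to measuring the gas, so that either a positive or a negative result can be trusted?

Screen each dye both dissolved and aggregated, because flexible chromophores that glow as solids often relax too quickly in solution to react.

1. Prepare 0.2 mM dye in fresh 0.1 M ascorbic acid adjusted to pH 4. Ascorbate can keep cationic dyes dissolved, so titrate small samples with 0.5 to 50 mM NaI until haze appears and emission levels off. Iodide pairs with them much better than chloride does. Carboxylic acid dyes may aggregate from the acidity alone. Mix quickly without heating to keep particles small.
2. Put 4 mL of the salt-free and best aggregated mixtures into 10 mL vials, about 0.4 mg of dye each. Include 3 nm platinum colloid at about 8 µM Pt, added before the salt. It can still make hydrogen with iodide present. Alternatively, in iodide-free mixtures, add K2PtCl4 to 20 µM, which forms the platinum cocatalyst in place.
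3. Crimp with butyl septa and bubble nitrogen through for 20 minutes with a vent needle.
4. Stir at a fixed distance from the LED with fan cooling.
5. Sample 100 µL of headspace at 0, 1, 2, 4 and 20 hours with a valved syringe. Use a molecular sieve column, thermal conductivity detection and argon or nitrogen carrier, calibrated with a hydrogen standard.
6. Include a positive control, such as 0.1 mM Ru(bpy)3Cl2, 2 mM methyl viologen and 30 mM EDTA at pH 5 with platinum colloid.

Trust a positive that grows with time, repeats in triplicate and collapses without light, dye or donor. Trust a negative when the positive control works, a hydrogen-spiked vial holds its gas and the aggregates persist in the reaction mixture. Before abandoning a dye, try 10% triethanolamine at pH 8 to 9, rechecking aggregation, then a viologen relay. Use new stir bars, since platinum carries over.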